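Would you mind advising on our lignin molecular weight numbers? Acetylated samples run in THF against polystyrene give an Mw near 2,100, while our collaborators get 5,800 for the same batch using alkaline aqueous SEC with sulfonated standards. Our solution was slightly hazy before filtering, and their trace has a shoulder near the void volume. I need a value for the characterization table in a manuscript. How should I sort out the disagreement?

I wouldn't publish either number yet. Your 2,100 is probably low, because haze suggests you filtered out the largest or least acetylated material. Their 5,800 may be inflated by aggregates, or the shoulder may be the very fraction you lost. Both are also relative to different standards, which alone can give a twofold gap, so don't expect them to converge.

1. Measure your loss. Filter a known amount, then dry and weigh the filtrate, using 20 mg or more for reliable weighing. Recovery below about 95% is a concern, since a small heavy fraction strongly affects Mw.

2. Fix the dissolution. Reacetylate well-dried lignin in 1:1 pyridine and acetic anhydride for 24 to 48 hours at room temperature, coevaporate with ethanol, and confirm loss of the hydroxyl band by FTIR. Dissolve overnight in THF at 1 to 2 mg/mL. If it remains hazy, try acetobromination with 1:9 acetyl bromide and acetic acid for about two hours.

3. Have your collaborators test the shoulder. They should run fresh solutions in 0.1 M NaOH at their usual concentration and a fivefold dilution. A shoulder that shrinks proportionally suggests aggregation. If it persists, a larger-pore column and a check of ionic strength will help distinguish big molecules from charge exclusion. Calculating Mw with and without it shows how much it matters, but doesn't justify trimming it.

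4. Compare processing. Agree on detection wavelength, baseline and low-mass cutoff, and check that the standards span each trace. This is worth doing today, since it needs only the existing files.

If your repeat dissolves fully, report its Mn, Mw and dispersity as apparent values relative to polystyrene, stating the derivatization, eluent and recovery, and put the alkaline result in the supplement. If it won't dissolve, use DMSO or DMF with LiBr on underivatized lignin. If you must submit now, list both values with their methods, labeling yours as the THF-soluble fraction and noting their shoulder.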